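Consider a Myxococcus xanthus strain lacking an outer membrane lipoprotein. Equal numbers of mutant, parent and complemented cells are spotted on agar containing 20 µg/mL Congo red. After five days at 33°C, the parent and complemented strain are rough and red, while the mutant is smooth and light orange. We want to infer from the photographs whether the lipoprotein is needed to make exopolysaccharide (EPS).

As a rough model, the stainable material in a spot is

S = N × p × g × e,

where N is the viable inoculum, p is the fraction able to grow on dye, g is the biomass produced per survivor, and e is EPS per unit biomass.

Matching inocula fixes only N. Congo red can lower p and g in envelope mutants, so S can fall while e stays normal. Complementation restores whichever term was affected and cannot distinguish them.

We therefore measure p directly, using triplicate tenfold dilutions on 1.5% agar:

p = (CFU/mL with dye) / (CFU/mL without dye).

Fold sensitivity is p(parent) / p(mutant).

Dividing color by p cannot recover e, because g remains unknown. Instead, we need stains under which growth is comparable. Use separate 0.5% agar plates with 50 µg/mL calcofluor white or 20 µg/mL trypan blue, checking growth and including an EPS-deficient control.

Weaker staining with both supports reduced EPS, whatever p is. Normal staining with low p indicates dye sensitivity without a detectable EPS defect, although qualitative stains can miss modest changes.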